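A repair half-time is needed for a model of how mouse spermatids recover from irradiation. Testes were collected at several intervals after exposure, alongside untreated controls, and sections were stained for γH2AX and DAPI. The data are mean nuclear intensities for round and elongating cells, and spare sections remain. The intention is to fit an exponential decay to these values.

Consider what enters a nuclear outline. The acrosome adjoins the chromatin, so blur carries any acrosomal fluorescence inside. After background subtraction,

I(t) = D(t) + R + fA,

where D is induced signal, R is genuine baseline γH2AX, prominent at steps 9–12, A is acrosomal brightness and f is its fractional contribution. Subtracting controls isolates D only if R and fA match. Otherwise, differences in staging or acrosome shape distort the half-time.

A may be zero: acrosomal cross-reactivity is unconfirmed, and reports on round spermatids conflict. No-primary slides abolish A, and bright sex bodies do not test it. Therefore co-stain with peanut agglutinin, exclude bleed-through and examine untreated testis by stage in confocal planes 0.3 µm apart.

Where signals overlap, minimize f by scoring DAPI minus the acrosome mask dilated by measured blur. Elsewhere, retain the entire nucleus. Subtract step-matched controls to remove R, fit D(t) = D₀exp(−kt), and calculate ln(2)/k.

Refit without masking and with wider margins, then verify the decline using another antibody and a comet assay.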